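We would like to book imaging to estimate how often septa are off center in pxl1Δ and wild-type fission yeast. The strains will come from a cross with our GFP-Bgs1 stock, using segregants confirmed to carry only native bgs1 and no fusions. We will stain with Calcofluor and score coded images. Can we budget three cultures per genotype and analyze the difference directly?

Scorer bias is the usual worry, but your coding deals with it.

What caught my eye was a labeled enzyme in a mutant's pedigree. An attachment can change its carrier's activity, and with it the severity of another defect. GFP-Bgs1 partly rescues ring sliding and septation in pxl1Δ, so cells carrying it understate Pxl1's contribution.

For that to happen, however, the fusion must be in the cells being scored. Yours will have only native Bgs1, so there is no tag effect to allow for.

Book the six cultures as proposed. For each, calculate the fraction of septa more than 10% of cell length from the center, and report the difference between genotypes with a confidence interval across cultures.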